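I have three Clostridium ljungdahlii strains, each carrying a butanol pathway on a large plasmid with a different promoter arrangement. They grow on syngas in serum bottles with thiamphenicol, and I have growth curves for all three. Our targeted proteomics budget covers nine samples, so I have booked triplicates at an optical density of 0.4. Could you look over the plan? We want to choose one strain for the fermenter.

Move your harvest to each strain's entry into stationary phase. Strains with similar enzyme levels during exponential growth can diverge later, and plasmid expression can fade despite thiamphenicol. That late difference may be what separates your producers.

Locate each plateau from your bottle curves, keep gas available, and collect triplicates before density falls. Compare pathway enzymes per microgram of soluble protein. One harvest cannot distinguish fading from consistently weak expression. The evidence for this timing is thin, and ranking plasmids in bottles extrapolates from it, so let final titers settle any disagreement.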